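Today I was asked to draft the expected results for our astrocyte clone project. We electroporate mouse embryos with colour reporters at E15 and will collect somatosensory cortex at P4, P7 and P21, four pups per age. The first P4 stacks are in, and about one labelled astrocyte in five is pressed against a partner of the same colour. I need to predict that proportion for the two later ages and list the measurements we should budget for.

My instinct is to draw a line falling towards zero, since hardly any astrocytes divide at P21. That would leave me severalfold too low. The stock of these doublets depends on how fast they split up as well as how fast they form, and both rates drop together. Early sisters move apart, while later ones often seem to stay put. I will predict about 20% at all three ages, even though territories keep enlarging.

Here is what I need to test that.

1. I will assign sisters using colour combinations rarer than 2% and distances under 600 µm, adjusting that distance to the spread of our rarest colours.
2. I will call sisters a doublet when their 3D spacing is below our mean nuclear diameter, around 6 µm. Each pup gets a value of 100 × cells in doublets / labelled astrocytes scored. P21 will reveal the persistent fraction.
3. I need extra pups given EdU either 24 or 48 hours before fixation at P4 and P7. Distances between EdU-positive sisters should grow with the longer delay, showing movement. They should be much shorter at P7, averaging under one territory diameter, showing slowing.
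4. I will stain for Ki67. Some doublets should be negative even in the first week, though that cannot tell me when they were born.
5. I will compare cortical depths. If doublets were all newborn, they would lie where EdU-positive pairs do. I expect them at every depth, with EdU-positive pairs mostly in upper layers.

Our proliferation figure will come from EdU or Ki67, and doublets will describe arrangement. The evidence for a flat curve is limited, so I will allow for modest age differences and try several distance cutoffs. I must also remember that fixed tissue only lets me infer stalling, and that crowding is an unproven explanation.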